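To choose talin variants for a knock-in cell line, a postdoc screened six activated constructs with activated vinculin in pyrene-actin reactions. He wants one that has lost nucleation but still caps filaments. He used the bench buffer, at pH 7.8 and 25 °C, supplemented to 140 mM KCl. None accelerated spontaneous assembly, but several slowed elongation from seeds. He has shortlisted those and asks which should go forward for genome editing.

The shortlist cannot yet support that choice. In cool, alkaline buffer, high salt can abolish nucleation by a fully competent talin-vinculin complex while sparing capping. The buffer alone could therefore produce the phenotype he wants. Salt screens binding, and he has omitted the warmth and neutral pH that help actin assemble in cells.

He should rescreen at 37 °C, pH 7.0 and 100 mM KCl together, setting the pH warm and including the activated parent construct. Even the parent's activity is uncertain above that salt level. Each construct also needs an activity check at 25 mM KCl, pH 7.8 and 20 °C, since growth from seeds does not show that a complex can nucleate. Every maximum slope should be divided by the actin-only value from the same conditions.

A useful candidate stays near a ratio of one where the parent clearly exceeds it, yet still slows elongation from about 100 pM spectrin-actin seeds. If it fails in both buffers, he must exclude poor preparation or activation. Before editing, he should count filaments by TIRF and retest with profilin.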